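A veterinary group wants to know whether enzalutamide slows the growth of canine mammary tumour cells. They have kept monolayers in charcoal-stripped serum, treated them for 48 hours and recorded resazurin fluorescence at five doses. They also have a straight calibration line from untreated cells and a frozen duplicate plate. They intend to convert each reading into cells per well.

Within the linear range, blank-corrected fluorescence is F = N × a, where N is cell number and a is signal generated per cell. Dividing by the stripped-serum vehicle gives F/F₀ = (N/N₀) × (a/a₀).

Using the untreated calibration line assumes that a/a₀ equals one. Cell-free controls cannot test this, because when N is zero, a contributes nothing.

The assumption can fail with this drug. In androgen-deprived prostate cancer monolayers, two days of enzalutamide or abiraterone acetate can lift fluorescence dose-dependently while DNA and ATP remain unchanged or decline slightly. That evidence comes from one laboratory, and canine mammary cells need their own check.

Separating two unknowns requires a second measurement, so assay DNA, D, on the duplicate plate. If DNA per cell is stable, D/D₀ = N/N₀. Substitution gives R = (F/F₀)/(D/D₀) = a/a₀.

Fluorescence therefore overstates DNA-estimated cell number by 100 × (R − 1) percent. Use D/D₀ to answer the growth question, and repeat independently with matched ATP wells. An R persistently above one means more reducing activity per unit DNA.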